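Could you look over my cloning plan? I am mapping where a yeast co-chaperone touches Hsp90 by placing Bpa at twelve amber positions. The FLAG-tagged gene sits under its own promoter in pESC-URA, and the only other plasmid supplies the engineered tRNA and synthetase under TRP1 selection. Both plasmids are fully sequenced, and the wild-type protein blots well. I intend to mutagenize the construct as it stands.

The usual approach is to leave the vector's marker alone, which can fail when that marker is LEU2. In pESC-LEU, a leucine tRNA gene starting 463 nucleotides upstream of LEU2 reportedly impairs Bpa incorporation, so its HpaI–SfoI segment should be deleted first. Your plasmids use URA3 and TRP1 and lack that fragment, so they need no repair.

Go ahead with the mutagenesis. As usual, compare full-length protein with and without 0.5 mM Bpa for a few mutants, and confirm that a known contact cross-links before interpreting negative sites.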